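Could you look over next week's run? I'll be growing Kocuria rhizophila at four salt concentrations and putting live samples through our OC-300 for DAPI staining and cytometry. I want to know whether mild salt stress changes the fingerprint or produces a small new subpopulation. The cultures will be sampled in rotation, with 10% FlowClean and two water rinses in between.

Make your wash ten times weaker: 5 mL of FlowClean plus 495 mL of ultrapure water. At 10%, it slightly alters this organism's fingerprint even after both rinses, which you could mistake for salt stress. If protease in surviving droplets is responsible, dilution simply leaves less to reach your cells. The 1% solution preserves the fingerprint and cleans about equally well.

Allow for roughly 1–4% of each sample appearing in the next before calling a subpopulation new. Run the 1% wash through every port, chamber and syringe after each measurement, and keep both rinses.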